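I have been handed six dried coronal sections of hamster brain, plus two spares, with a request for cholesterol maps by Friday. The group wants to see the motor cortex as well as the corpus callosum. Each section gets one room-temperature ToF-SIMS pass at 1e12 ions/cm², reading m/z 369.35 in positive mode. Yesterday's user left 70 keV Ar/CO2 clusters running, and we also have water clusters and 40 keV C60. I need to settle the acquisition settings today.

The cortex decides this, so I will start with water clusters. Leaving Ar/CO2 on is tempting because it fragments little, but my counts also depend on how much each impact ejects and ionises. It lacks water's ionisation enhancement and could leave grey matter almost empty. Even the harsher C60 should give more m/z 369. I cannot rely on C60 either, since it gives excellent tissue signal in some labs and barely shows grey matter in others, for reasons still untested.

For water I want 0.20 eV/u. Cluster size is beam energy divided by the product of that target and the constituent mass, so 70,000 / (0.20 × 18) gives roughly 20,000 molecules.

The ranking rests on limited evidence, so I will try all three beams on fresh parts of the spares at matched dose. I will calculate counts / (dose × area) and average about five areas each in cortex and corpus callosum. Cholesterol should show everywhere. I will move to C60 only if it beats water here and clearly shows the cortex.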